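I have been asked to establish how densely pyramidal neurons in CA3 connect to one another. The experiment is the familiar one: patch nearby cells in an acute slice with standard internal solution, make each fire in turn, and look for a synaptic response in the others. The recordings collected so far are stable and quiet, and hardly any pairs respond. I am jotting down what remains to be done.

Most people would first divide hits by tested directions and call the circuit sparse. Yet approaching pipettes spill ATP and GTP, which may silence connections before even a flawless recording begins. A rate near 1% could hide 4–5%.

I will therefore interleave matched slices using standard and ATP/GTP-free internals, testing about 500 directions each and watching for rundown. Then I will compare the rates, with intervals clustered by animal. The evidence for masking is thin, so my own comparison must decide. Until then, I will blame neither biology nor cut axons.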